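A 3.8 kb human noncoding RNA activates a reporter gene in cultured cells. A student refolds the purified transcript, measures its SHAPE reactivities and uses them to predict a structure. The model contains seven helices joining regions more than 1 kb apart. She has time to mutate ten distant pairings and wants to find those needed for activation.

Such reactivities arise when flexible nucleotides are chemically modified, so they mainly report the dominant refolded conformation.

**What could her model miss?** Transient or protein-dependent pairings may be open in the tube, and their reactive strands are penalized during folding.

**Would more sampling fix this?** It may not, because the penalties persist, even after small parameter changes.

**What should she do?** She should also fold without SHAPE and test the most probable shared, SHAPE-only and thermodynamics-only helices by compensatory mutation, without demoting the last group for reactive strands or local partners.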